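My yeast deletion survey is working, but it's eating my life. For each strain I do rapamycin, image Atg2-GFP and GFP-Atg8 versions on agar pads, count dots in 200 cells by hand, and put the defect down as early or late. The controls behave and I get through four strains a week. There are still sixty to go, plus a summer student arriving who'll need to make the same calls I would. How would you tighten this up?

I'd automate the counting first, then batch the imaging.

- Segment cells with Cellpose and count dots in CellProfiler. Check against ten strains you've already scored, then freeze the settings for each reporter.
- Grow twelve strains per batch to OD600 0.5 to 0.8 in deep-well plates. Take short z-stacks in concanavalin A-coated, glass-bottom 96-well plates, staggering rapamycin to keep treatment times equal. Without a motorized stage, use multi-pad slides.
- Include wild type and known early and late mutants every run.
- Write your calls as cutoffs for the percentage of cells with each reporter's dots, relative to those controls. Allow an "unclear" category, followed up by GFP-Atg8 cleavage blot.
- Record "no dots" rather than "early", since protein on tiny stalled membranes can look cytosolic. Before naming the step for key hits, check Atg2 membrane association by fractionation and Atg8 lipidation by blot.

Have the student classify twenty blinded image sets, aiming for 90% agreement with you. After that, review only unclear strains and a random tenth.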